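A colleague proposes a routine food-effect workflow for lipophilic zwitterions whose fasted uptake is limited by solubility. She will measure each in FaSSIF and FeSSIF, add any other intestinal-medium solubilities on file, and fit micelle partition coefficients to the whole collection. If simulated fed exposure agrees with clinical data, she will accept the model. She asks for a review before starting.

More lipid in a medium can mean less dissolved drug. For GSK3640254, fasted solubility falls by around half with oleic acid, which the standard recipes omit. Coefficients from those recipes exaggerate its fasted exposure and play down the rise with food. Fed predictions hardly depend on which set is used, so her acceptance test would let the error through.

She should prepare bile salt, phosphatidylcholine, oleic acid and cholesterol at 3 mM, 0.75 mM, 0.53 mg/mL and 0.027 mg/mL for the fasted state (pH 6.5). The fed amounts are 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL (about pH 5). After measuring solubility at 24 hours and 37 °C, she should fit shared neutral and ionized coefficients to just this pair and compare fitted with measured fasted solubility. Pooling her files would force one fed prediction onto very different conditions.

This improves GSK3640254's fasted prediction, though fed solubility's pH dependence is still missed. Since the advantage isn't established for other zwitterions, she should measure standard media in parallel. I recommend starting from supplemented coefficients, and keeping standard ones wherever both states agree within replicate error.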